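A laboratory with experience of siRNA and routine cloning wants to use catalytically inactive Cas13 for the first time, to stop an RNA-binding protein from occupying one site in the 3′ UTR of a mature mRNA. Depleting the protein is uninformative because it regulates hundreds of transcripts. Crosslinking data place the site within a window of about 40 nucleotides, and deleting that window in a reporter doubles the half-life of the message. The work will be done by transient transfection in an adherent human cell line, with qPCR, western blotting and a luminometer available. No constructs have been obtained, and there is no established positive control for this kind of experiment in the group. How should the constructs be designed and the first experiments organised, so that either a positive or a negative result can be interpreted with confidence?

I would use dPspCas13b with an export signal and no effector domain, and express guides from a U1 cassette. U6 guides stay mostly nuclear, so cytoplasmic blocking can fail even with spacers that support knockdown. Join the human U1 promoter, a starting A, spacer, direct repeat, native downstream region and 3′ box, omitting the entire snRNA body.

Clone five 30-nucleotide antisense spacers tiled across the window, two targeting elsewhere in the UTR, and a non-targeting control.

First, test them with active PspCas13b on your reporter. Knockdown confirms accessibility, though not protein displacement.

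Next, compare wild-type and deletion luciferase reporters at 48 hours, using dead enzyme, little reporter and guide-only controls. U1's advantage may vary by site, so include matched U6 guides. Success means two guides raise wild-type expression towards the deletion level without affecting the deletion reporter. Then confirm endogenous half-life by actinomycin D chase and qPCR.

A negative is convincing only if RIP-qPCR shows that dCas13 bound the mature mRNA and your protein left. If the protein stays, try a steric-blocking 2′-O-methyl oligonucleotide, which could also become your positive control.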